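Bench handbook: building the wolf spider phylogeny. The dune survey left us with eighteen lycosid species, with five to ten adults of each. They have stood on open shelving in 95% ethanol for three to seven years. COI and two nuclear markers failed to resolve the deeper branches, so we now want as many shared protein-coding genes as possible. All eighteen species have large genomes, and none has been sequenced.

Start by making transcriptomes from the survey animals. Writing off their RNA would throw away the best route to these genes, because dehydration probably slows its decay and assemblers need only overlapping pieces. Expect a few thousand shared genes and BUSCO recovery nearing 90%. Capture would confine you to baited loci, while shotgun DNA would give mostly noncoding sequence and split genes.

1. Pilot a few animals, including a seven-year-old specimen, because the failure rate is unknown. Reserve spares and a voucher for each species, since extraction consumes the spider.
2. Blot one whole spider on filter paper to remove ethanol, then powder it in a tube over liquid nitrogen.
3. Extract with 900 µl of TRIzol, adding 8 µl of glycogen to carry scarce RNA. Scale up for big adults.
4. Choose the best extracts on a Bioanalyzer Pico chip. Read the entire trace, because a natural break in many arthropods' 28S rRNA distorts integrity scores.
5. Make and amplify cDNA with a low-input protocol to obtain enough material for Nextera XT libraries.
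6. Retain 500–700 bp fragments by two-sided bead cleanup and sequence 250 bp paired ends. Budget roughly one HiSeq 2500 rapid lane, or equivalent, per 16 libraries.
7. Assemble with Trinity or rnaSPAdes, run CD-HIT at 90% identity to remove redundancy, and predict coding regions from the longest transcripts. Remove prey and microbial sequences, which whole bodies contain.
8. Search curated arachnid OrthoDB groups with HaMStR at an E-value below 1e-20, using de novo OMA groups as a cross-check. Keep alignments of at least 200 amino acids with at most 50% missing data.
9. Count complete and fragmented BUSCOs separately and inspect 3′ bias, since totals can hide partial genes. Subsample reads to judge whether more depth would help.

Turn to DNA or new collections only for species that fail repeatedly.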